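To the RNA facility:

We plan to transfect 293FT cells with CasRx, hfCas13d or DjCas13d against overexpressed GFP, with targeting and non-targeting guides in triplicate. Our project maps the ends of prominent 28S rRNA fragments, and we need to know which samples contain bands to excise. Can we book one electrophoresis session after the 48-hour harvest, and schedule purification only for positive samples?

Dropping blank lanes from an ortholog comparison usually makes me pause. When a band is a proxy for wider activity, anything that acts without producing it gets overlooked. DjCas13d can dysregulate hundreds of genes with no rRNA fragments, so overall collateral damage is ranked by loss of an untargeted fluorescent reporter.

That error needs a gap between what is seen and what is wanted, and you have none. The bands are your material, and a lane without them offers nothing to excise, whatever has happened to its messenger RNAs.

Book one session for all eighteen samples. We'll compare each with its non-targeting control and schedule purification for those with guide-dependent bands below 28S.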